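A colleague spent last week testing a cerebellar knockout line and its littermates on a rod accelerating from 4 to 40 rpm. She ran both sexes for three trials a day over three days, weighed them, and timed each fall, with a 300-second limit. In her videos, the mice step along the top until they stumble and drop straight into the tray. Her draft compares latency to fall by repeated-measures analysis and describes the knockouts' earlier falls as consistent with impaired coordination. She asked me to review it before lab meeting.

Her analysis is appropriate, and she can go ahead.

Latency to fall becomes hard to interpret when mice cling to the rod and ride around with it. The clock then measures both keeping pace and holding on, so a group that merely lets go sooner can look uncoordinated. Stopping at the first passive rotation can hide that difference altogether. In such experiments, one records the first rotation, the fall and the number of rotations in each trial to see where the groups diverge.

Her mice, however, drop as soon as they lose their footing. With no passive rotations, walking time equals time to fall, and rescoring would reproduce the numbers she already has. I would finish the work in the ordinary way.

1. Keep latency to fall as the outcome, and mark any trials that reached 300 seconds. If many did, add a faster ramp, such as 8 to 80 rpm, because a ceiling compresses group differences.
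2. Analyze latency by genotype and sex, with trials as repeated measures. The sample size is the number of mice, since trials from one animal are not independent.
3. Report the genotype difference in seconds with its confidence interval, and plot the individual animals.
4. Check the recorded body weights for a genotype difference that could contribute to performance.
5. Judge motor learning separately, from improvement across trials. A group can start lower and still improve just as much.
6. State in the methods that trials ended at a fall or the time limit, and that the videos showed no passive rotations.

Her wording can stay. The knockouts stop keeping pace sooner, which is consistent with impaired coordination. A claim about strength would need grip or wire-hanging measurements, but her draft makes no such claim.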